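When does finding nothing mean that nothing happened? A microbiologist seeking homogentisate, the precursor of a brown bacterial pigment, may find none in a fully darkened culture. It was plentiful when browning began, but has probably oxidised since, and its absence points towards the wrong pathway.

A physiologist searching a rat's brain a day after injecting tiny fibrin clots may also come up empty. The clots did arrive and plug vessels, but were removed by a route still undetermined. The chemistry differs, yet each search comes after the evidence has gone.

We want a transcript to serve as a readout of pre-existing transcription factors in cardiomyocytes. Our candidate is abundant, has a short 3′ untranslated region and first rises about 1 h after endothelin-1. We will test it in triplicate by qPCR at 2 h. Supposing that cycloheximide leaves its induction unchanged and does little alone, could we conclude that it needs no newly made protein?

The conclusion rests on an absent difference, sought well after the response starts. Temporary differences escape such tests. Here, early inhibition stands where the precursor and clots did, although it is lost through RNA gain rather than removal. Cycloheximide-treated cells can make up the deficit, probably through stress kinases and lack of feedback repressors. We could therefore adopt a readout that partly depends on new protein.

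Equal induction at 2 h does not establish an immediate early transcript, however small the inhibitor's own effect. Record "cycloheximide-resistant at 2 h, class unresolved", then proceed as follows.

1. Prepare untreated (U), endothelin-only (S), cycloheximide-only (C) and combined (B) cultures, giving 20 μM cycloheximide 10 minutes ahead.
2. Harvest at 1 and 2 h.
3. Calculate inhibition on a linear scale as 1 − (B − U)/(S − U). Repeat with B − C as the numerator, and flag changed calls.
4. Accept the readout if inhibition remains under 20%. Reject it as probably second phase if it loses 20–80% early.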